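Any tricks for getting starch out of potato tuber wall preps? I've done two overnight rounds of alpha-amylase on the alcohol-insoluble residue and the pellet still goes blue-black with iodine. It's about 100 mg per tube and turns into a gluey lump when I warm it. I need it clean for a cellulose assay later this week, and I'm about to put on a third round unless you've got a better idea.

Skip the third round for now. The gluey lump suggests that the starch is only partly gelatinised and the enzyme can't get inside, so disperse and cook it first.

1. Split each sample into roughly 20 mg portions in screw-cap tubes. If it stays lumpy, wash with ethanol and acetone, dry and ball-mill it.
2. Wet each portion with a little 80% ethanol, then vortex in 5 mL of 50 mM MOPS, pH 7, with 5 mM calcium chloride.
3. Add about 100 U of thermostable alpha-amylase and heat in a boiling bath for 15 minutes, mixing often. Add a second dose and hold at 85 °C for 30 minutes. If yours is pancreatic amylase, boil first and add it at 37 °C for several hours.
4. Spin warm, discard the supernatant and wash three times with hot water. This loses some pectin but retains cellulose.
5. Test a cooled smear with iodine, since heat suppresses the colour.

If it is still blue, check that your enzyme clears boiled starch. If it does, heat the pellet in 90% DMSO at 100 °C for 20 minutes, wash well and redigest.

If your assay starts with Updegraff acetic/nitric reagent, faint staining is fine because that step removes residual starch. With direct sulfuric acid hydrolysis, leftover starch will count as cellulose.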